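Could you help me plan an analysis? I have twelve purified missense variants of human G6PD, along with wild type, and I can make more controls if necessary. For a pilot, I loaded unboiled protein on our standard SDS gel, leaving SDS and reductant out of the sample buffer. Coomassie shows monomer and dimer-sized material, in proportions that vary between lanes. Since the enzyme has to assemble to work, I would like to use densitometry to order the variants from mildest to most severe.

Your ranking should count excess slow-running dimer against a variant. On this partially native gel, functional G6PD largely dissociates, leaving only around 30% as dimer. Severe variants that bind structural NADP+ poorly can persist as a distorted dimer, which has an obstructed substrate pocket and cannot form tetramers. Scoring total dimer as successful assembly could therefore reverse your order.

1. Add K403Q as a defective control, and put it and wild type on every gel. Findings differ among labs, so check that these two give distinct patterns in yours. You also need your own Coomassie baseline, since the 30% figure applies to Western blots.
2. Treat every protein alike, because buffer and ligands alter assembly. Use 850 nM protein in 50 mM Tris (pH 7.4) and 150 mM NaCl for 30 minutes at 23 °C, then load as before.
3. Resolve the 116 kDa region well, and measure the top, middle and bottom dimer bands individually, plus the monomer. Take the most care here, since one wide box hides the informative band.
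4. Using background-subtracted intensities, calculate fraction = band / (top + middle + bottom + monomer).
5. Collect at least three independent runs, and test each fraction against wild type by one-way ANOVA with Dunnett's test.
6. Flag variants whose top fraction rises while monomer falls. Rank more top dimer as worse, but only tentatively, because evidence for a graded scale is thin.
7. Leave those resembling wild type tied, and separate them by specific activity and thermostability. Milder deficiencies often look normal here.
8. Run boiled, reduced samples in SDS to verify that the mobility difference disappears.
9. Confirm flagged proteins by activity and size-exclusion chromatography, for example at 500 nM in 80 mM sodium phosphate (pH 8.0). Expect roughly a quarter tetramer for wild type, and mostly dimer without tetramer for this defect. Gel fractions are not solution populations, and distortion is only inferred from slow migration.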